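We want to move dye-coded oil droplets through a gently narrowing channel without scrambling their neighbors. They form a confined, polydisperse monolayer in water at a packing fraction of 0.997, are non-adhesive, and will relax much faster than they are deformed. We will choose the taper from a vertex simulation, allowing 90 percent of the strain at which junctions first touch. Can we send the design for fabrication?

Droplet breakup is the familiar danger in a constriction, but your flow is too slow relative to relaxation for that to be the concern.

Your safety margin, however, is measured from an ideal endpoint that each contact is assumed to approach smoothly. Deforming a material slowly doesn't prevent its parts from jumping ahead. If contacts give way before their junctions meet, your allowance may already exceed the true limit, and the channel will shuffle the droplets it was meant to keep in order.

In this kind of emulsion, contacts can collapse abruptly while about one junction width is still flat. Non-adhesive droplets do it too, and the cause is unknown. The touching rule consequently predicts yielding too late.

Hold the order, and rerun the design with a larger cutoff on junction center separation, ℓ = α√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. Try α = 4.4 in place of the classical 2.0. That gives ℓ√ρ ≈ 0.24, within the simulation's reliable limit of about 0.3. Because this α is model dependent, also film your emulsion in an existing channel of the same depth. Measure where rapid collapse begins over many events, varying frame rate and flow rate, and check that the simulation reproduces the elongation at yield. Then apply your margin to the first exchange in the calibrated model.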